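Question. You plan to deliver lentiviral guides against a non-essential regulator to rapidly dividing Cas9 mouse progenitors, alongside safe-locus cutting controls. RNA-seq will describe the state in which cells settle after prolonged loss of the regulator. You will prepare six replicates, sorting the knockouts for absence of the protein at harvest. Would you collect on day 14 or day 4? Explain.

Model answer. DNA damage could alter expression, but the cutting controls account for that.

A lone late endpoint can miss a response that has subsided. Low oxygen, for example, suppresses natural killer cells' granule release in mixed blood cultures at three days but no longer at seven. Knockout signatures can likewise appear on days 3–5 and fade by day 7, perhaps through selection or compensation. Findings vary between labs, so anyone seeking initial targets should check early.

That fading misleads only when the initial response is what is wanted. This experiment concerns the settled state, so any compensation belongs in the answer, and sorting for protein loss excludes cells that escaped knockout. Day 4 would describe cells still in transition. I would collect on day 14, with controls of the same age.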